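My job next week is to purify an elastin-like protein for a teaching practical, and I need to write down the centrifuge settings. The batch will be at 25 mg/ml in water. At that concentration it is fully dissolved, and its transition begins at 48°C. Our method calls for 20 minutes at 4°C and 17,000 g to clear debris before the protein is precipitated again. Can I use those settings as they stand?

The usual long cold spin has a flaw when a hydrophobic elastin-like protein starts aggregating near 4°C. Most of the product can stay in the supernatant, but more is lost as the run lengthens. For that kind of protein I would start with 2 minutes in a pre-chilled rotor and check the pellet on a gel. Mine is fully dissolved and does not begin its transition until 48°C under my working conditions, far above any temperature our refrigerated rotor reaches. I will keep the normal 20-minute spin.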